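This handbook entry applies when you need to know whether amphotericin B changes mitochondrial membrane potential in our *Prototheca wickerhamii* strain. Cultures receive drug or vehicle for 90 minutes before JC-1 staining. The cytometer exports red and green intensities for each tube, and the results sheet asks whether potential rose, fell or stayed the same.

Depolarizing CCCP can raise this alga's red/green ratio, mimicking hyperpolarization.

1. Stain CCCP controls alongside your samples, because evidence is sparse and our strain may differ.
2. Divide each background-corrected ratio by the vehicle ratio to make responses comparable.
3. Require CCCP to fall clearly below 1. Otherwise, enter "direction unknown" and treat any shift as possible mitochondrial perturbation at most.
4. Never flip the scale, because staining may not reflect potential.
5. Confirm any direction with a second uncoupler-validated probe, since a passing control gives only provisional support.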